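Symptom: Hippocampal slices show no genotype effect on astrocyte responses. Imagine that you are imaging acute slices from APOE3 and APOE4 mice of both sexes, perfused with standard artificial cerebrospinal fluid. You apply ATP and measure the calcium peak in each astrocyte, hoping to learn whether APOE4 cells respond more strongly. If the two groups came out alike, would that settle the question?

Your perfusate contains no serum. In one immortalized mouse astrocyte pair, minutes without serum lift APOE3 peaks to APOE4 levels, and slices might behave similarly. Compare both genotypes with and without 10% fetal bovine serum across three preparations, equilibrating for longer than five minutes. Analyze the sexes separately, because serum-supplemented slices show larger APOE4 responses only in males. If serum changes the genotype gap, report both baths, as neither is known to represent the brain better. If it does not, and the dye is unsaturated, keep your usual perfusate.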